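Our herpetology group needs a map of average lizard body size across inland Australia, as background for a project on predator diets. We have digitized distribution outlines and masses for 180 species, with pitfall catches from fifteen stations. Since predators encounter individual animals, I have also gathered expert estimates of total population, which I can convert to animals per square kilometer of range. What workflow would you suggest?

Those outlines come from joining up locality records, and the totals are broad extrapolations, so neither measures numbers in any particular cell. Their ratio can badly misjudge which lizards dominate. Begin by averaging log mass across the species in each cell, all weighted alike. That approximates the average individual whenever size and local abundance are roughly unrelated.

This is little tested in reptiles. Check whether log catch tracks log mass within stations, remembering that pitfalls catch species unequally, and bring in your densities only if they reproduce the stations' catch-weighted means better.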